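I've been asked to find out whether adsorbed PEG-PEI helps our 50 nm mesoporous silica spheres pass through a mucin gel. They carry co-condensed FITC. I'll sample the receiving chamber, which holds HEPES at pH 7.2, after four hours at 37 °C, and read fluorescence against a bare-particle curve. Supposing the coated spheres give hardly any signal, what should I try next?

Before I lengthen the run, I notice that I'm modifying the very object whose glow I count. Any treatment that reaches the reporter can change the reading while the quantity behind it stays put. Luciferase sensors of DNA damage do this: strong peroxide suppresses their light, possibly by oxidation, although the damage signal is present.

My treatment is the coating, and my reporter is fluorescein. If each coated sphere emits less, I'll underestimate passage and perhaps discard a useful formulation. I'd have guessed that a positive surface would repel protons and brighten the dye, but PEG-PEI dims such particles roughly 5- to 20-fold. The evidence is limited, and proton trapping is only the proposed cause.

So I'll first compare both stocks at equal silica concentration and one gain, allowing for twentyfold dimming. Then I'll bring the receiver samples to 1 M NaOH, rock them overnight to dissolve the silica, and read at 490 nm excitation and 520 nm emission. Small signals could be leaked dye, so I'll interpret those cautiously. Each formulation gets standards from its own dosing suspension, in the same medium, digested alongside.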